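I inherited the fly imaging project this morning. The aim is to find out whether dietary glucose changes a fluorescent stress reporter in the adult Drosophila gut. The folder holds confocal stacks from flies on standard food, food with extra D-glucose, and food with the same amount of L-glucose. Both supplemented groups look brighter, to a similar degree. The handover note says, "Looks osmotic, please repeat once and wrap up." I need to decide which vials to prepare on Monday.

What would an exact repeat tell me? Matching brightness suggests that the flies need not metabolize the sugar. But L-glucose has the same reducing chemistry as D-glucose, so it might switch on the reporter in its own right. If I treat it as a blank, I erase whatever the two have in common. For now, I have to call the cause unresolved.

I therefore need sorbitol vials at the same added molarity. I will split one batch of food four ways, adding water, sorbitol, L-glucose or D-glucose, and image everything with fixed settings.

With vials as replicates, I will calculate intervals for sorbitol against water and for each glucose against sorbitol. Those last comparisons matter most, because sorbitol could miss significance through noise alone. Equal brightening with all three solutes would support the handover note. Extra brightening with both glucoses would point to glucose itself, though it would not demonstrate glycation.

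I don't know whether L-glucose has such activity in this tissue, and these vials are how I find out. Microbes could consume sorbitol, so an unclear result will call for an unrelated osmolyte too.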